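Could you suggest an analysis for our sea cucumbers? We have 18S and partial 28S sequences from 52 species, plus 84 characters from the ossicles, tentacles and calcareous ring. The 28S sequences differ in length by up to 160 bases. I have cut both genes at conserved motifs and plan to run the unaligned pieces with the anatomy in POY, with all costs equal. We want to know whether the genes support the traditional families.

That run could manufacture agreement. POY chooses alignment and tree together, so even equal costs let bases slide to fit your anatomical families.

First align both genes to secondary-structure templates, confirming stems by compensatory substitutions. Load the positions that are secure across all species as prealigned, with gaps as a fifth state. Leave only the ambiguous regions unaligned, one fragment each, and never put different helices' insertions together. Then add the anatomy and search.

Anatomy can still influence those free fragments, so also run the genes alone and question any strong clade that disappears on combining.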